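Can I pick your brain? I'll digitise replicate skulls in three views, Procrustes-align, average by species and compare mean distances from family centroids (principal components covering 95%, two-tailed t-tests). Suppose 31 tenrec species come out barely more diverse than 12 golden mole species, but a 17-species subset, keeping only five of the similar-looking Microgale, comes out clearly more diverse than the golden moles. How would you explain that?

I'll start by following one skull through the process. It is rigid, so waiting and handling won't change its shape, though it can tilt under the camera. It then loses its size and position in alignment, merges into a species average and ends up as one distance from its family's centre. Tilt or digitising noise would have to rival differences between genera to drive this result, which seems unlikely, and the retained skulls have the same landmarks in both analyses. What changes is the company each species keeps.

Could unequal group sizes make tenrecs look more diverse? A centroid estimated from few species sits slightly too close to them, shrinking distances by roughly the square root of (n−1)/n. That is about 4% for 12 species, 3% for 17 and 2% for 31, far too little to create a clear gap. Unlike a range, a mean distance doesn't keep growing with sampling. Your gap also widens as the groups become more equal, which is the wrong direction for that explanation.

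Now I picture a Microgale in the full set. Dropping 14 leaves five, so it is one of 19 similar species among 31. Together they pull the centroid towards themselves and contribute 19 short distances, diluting the long ones from the distinctive tenrecs. In the subset they are only five of 17, so those distinctive forms dominate and the mean distance rises, although the occupied shape space hasn't grown.

I'd explain it as a real effect of weighting: tenrecs include widely differing skull shapes, but most of the sampled species crowd around one of them. Per species they are barely more disparate than golden moles, whereas across their main forms they are clearly more so. I'd report both results, state how the five were chosen, and show the Microgale cluster on the principal component plot.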